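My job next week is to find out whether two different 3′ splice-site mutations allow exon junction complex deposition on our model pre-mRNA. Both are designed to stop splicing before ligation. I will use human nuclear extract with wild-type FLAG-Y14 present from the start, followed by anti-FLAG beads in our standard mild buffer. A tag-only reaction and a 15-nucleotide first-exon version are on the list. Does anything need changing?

I should keep the mild buffer and run this as planned. Stalled substrates do make me pause, because eIF4A3 recovers them under mild conditions even when they lack a deposition site. With that bait I would put 1% Empigen BB in the binding step and washes, without crosslinking, to leave only the stable signal.

My bait, though, is wild-type Y14. In human splicing extract it does not recover stalled RNA lacking the site, even in mild buffer. Its signal already depends on the site, so there is nothing misleading for the detergent to remove. Y14 would still pull down RNA in Empigen, but I might lose some yield for no gain.

The rest of the plan is sound. Y14 is present during splicing, the tag-only reaction gives me background, and the short exon should be blank. The two mutations may differ in first-step efficiency, so I will compare each background-subtracted band with its own input.

I will use the standard buffer and read recovery of the full first exon above those controls as deposition.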